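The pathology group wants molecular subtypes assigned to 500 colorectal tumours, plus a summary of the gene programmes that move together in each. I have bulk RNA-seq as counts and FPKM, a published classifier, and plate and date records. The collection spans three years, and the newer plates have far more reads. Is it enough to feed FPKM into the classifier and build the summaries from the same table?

Both products depend on gene-level values that FPKM won't fully correct. Plenty of genes rise faster than library size, stay flat or fall, so one divisor leaves some trends and introduces others. In a collection pooled like this, correlations appear and disappear misleadingly, and those same values would feed my classifier. A reassuring PCA wouldn't settle it.

I'll use RUV-III with pseudo-replicates. It needs biological groups, which sounds circular when subtypes are my goal, but rough labels are enough. I'll get first-pass calls from FPKM and check them against known markers, since mostly wrong labels can blur the biology.

Next I'll take log raw counts and average each provisional subtype on every plate that has at least two or three examples. Matching averages from different plates serve as replicates. I'll supply control genes that respond to unwanted variation with little biological signal, then choose how many factors to subtract by watching library-size dependence decline while established colorectal expression patterns persist.

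Pathology will get calls rerun on the corrected data, with programmes calculated from those data too.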